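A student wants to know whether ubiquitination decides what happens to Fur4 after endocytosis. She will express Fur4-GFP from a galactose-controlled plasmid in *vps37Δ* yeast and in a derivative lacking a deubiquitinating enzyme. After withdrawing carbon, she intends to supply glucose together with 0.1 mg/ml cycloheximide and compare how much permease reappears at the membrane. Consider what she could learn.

**Would no reappearance in either strain make the enzyme irrelevant?**

No. For reasons still unexplained, this treatment eliminates detectable recycling in the *vps37Δ* reference itself.

**Would normal clearance in the drug vindicate her design?**

No. A permease can leave the surface on schedule while its later trafficking is abnormal.

**What should she do?**

She should use glucose repression, giving galactose for 90 minutes, glucose for 20 and no carbon for 60. She should then refeed glucose without cycloheximide and compare the strains' surface fluorescence and uracil uptake over an hour.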